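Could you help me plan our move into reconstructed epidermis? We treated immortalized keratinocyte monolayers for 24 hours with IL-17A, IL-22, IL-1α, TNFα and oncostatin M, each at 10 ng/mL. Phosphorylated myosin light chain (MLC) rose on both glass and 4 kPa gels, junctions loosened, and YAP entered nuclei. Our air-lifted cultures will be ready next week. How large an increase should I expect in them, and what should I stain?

Plan for a decrease. Monolayers give an increase even on soft gels, so your gel result does not predict tissue. Junction disruption and nuclear YAP should carry over, but neither implies more phospho-MLC. One unproven explanation is that inflammation enlarges the matrix adhesions monolayers pull on while weakening the junctions suprabasal cells depend on.

1. Map untreated sections first. Phospho-Ser19 MLC should be cytoplasmic and strongest basally, while phospho-Thr18/Ser19 MLC should outline spinous and granular cells.
2. At 24 hours, measure background-subtracted mean intensity across the epidermis, then by layer. Expect both signals to fall and the outlines to fragment.
3. Divide treated by control within each model. Estimate effect size from independent pilot cultures, since no general fold change is established.
4. Stain E-cadherin, β-catenin and keratin 10, including at 48 hours, and score nuclear/cytoplasmic YAP separately.
5. Confirm stimulation through IL-8 induction and increased phospho-MLC in parallel monolayers.

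The evidence is mainly staining in one cell line, so let your pilot confirm the direction, and make no claims about force.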